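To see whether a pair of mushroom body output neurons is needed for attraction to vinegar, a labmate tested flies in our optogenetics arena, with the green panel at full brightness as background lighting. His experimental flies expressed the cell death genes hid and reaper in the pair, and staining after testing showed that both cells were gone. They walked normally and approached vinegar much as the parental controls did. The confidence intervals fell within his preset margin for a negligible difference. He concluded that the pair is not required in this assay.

His analysis is appropriate. A null result under bright light needs further work when the light drives an opsin, because a behavioral effect of silencing or activation can appear at a low dose and be lost at a high one. In that case, one tests several intensities with matched controls before interpreting the null.

Here the neurons were removed genetically, and staining confirmed their absence. The panel does not set the strength of the manipulation. The cells would be equally absent under dimmer light, so an intensity series is unnecessary for his question.

He should finish in the ordinary way. Treating each independently tested group as a replicate, he should report the experimental mean minus each parental control mean, with confidence intervals shown against the preset margin. The staining, walking data and shared lighting conditions belong alongside those estimates.

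He can then state that the pair is not required for vinegar attraction under these conditions. As with any lasting ablation, other cells might compensate, so the claim concerns what flies can do without the pair. The result is ready to write up.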